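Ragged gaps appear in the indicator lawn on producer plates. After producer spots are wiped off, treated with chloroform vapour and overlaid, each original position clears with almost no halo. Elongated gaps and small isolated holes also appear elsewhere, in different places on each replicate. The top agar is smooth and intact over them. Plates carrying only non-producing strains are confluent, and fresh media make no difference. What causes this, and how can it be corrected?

Most likely this is real inhibition. A poorly diffusing inhibitor can stay on the surface after the cells are removed, and the molten overlay probably sweeps it into streaks and distant spots. Wiping may also smear producer cells, some surviving the chloroform.

Leave the spots unwiped, give them 30 minutes of vapour, and air until dry. Pour gently from the edge without swirling. If gaps persist, try sealing the spots with thin sterile agar, or growing producers on removable 0.2 µm membranes, although that may lose cell-bound activity.

Streaks may remain, so use one producer per plate and score qualitatively. For potency, spot dilutions of extracted inhibitor onto an already set overlay, with a solvent control.

To confirm, vary the pouring direction on wiped and unwiped plates, and see whether streaks follow the pour or the wipe. Add a plate with sterile overlay, where any growth reveals survivors.

Phage is less likely, even with round holes. To check, soak one in buffer, filter it and plate dilutions with the indicator. Discrete plaques indicate phage.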